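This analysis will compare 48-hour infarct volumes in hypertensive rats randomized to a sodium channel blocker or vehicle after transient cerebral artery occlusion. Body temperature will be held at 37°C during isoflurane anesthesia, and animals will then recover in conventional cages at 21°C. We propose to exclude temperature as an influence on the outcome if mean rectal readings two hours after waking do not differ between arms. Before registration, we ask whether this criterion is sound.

The two hours between leaving surgical heat and the first reading are unwarmed and unobserved, so the criterion is unsound. Even vehicle-treated rats can cool by 2–3°C within about an hour of waking, and cooling protects the brain. Both arms could therefore match while hypothermic. Stroke fever will not be assumed to compensate, because the effect of stroke on this dip is unestablished. Under the amended plan, individual cages will sit half over a 37°C mat for six hours. We will log core temperature every five minutes from waking and report absolute curves and each rat's minimum alongside infarct volume.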